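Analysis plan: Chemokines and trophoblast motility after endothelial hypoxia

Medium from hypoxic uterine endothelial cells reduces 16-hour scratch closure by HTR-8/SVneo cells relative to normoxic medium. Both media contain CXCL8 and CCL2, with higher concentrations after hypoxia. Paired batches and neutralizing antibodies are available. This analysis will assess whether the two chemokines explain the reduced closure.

The conventional test would use one saturating antibody dose. However, limited evidence suggests that trophoblasts need baseline chemokine, so saturation could mask recovery. We will target only the surplus, testing twofold steps from 0.125 to 2 µg/mL, singly and jointly, in both media against matched isotypes.

Closure will be scored as (hypoxic with antibody − hypoxic with isotype)/(normoxic with isotype − hypoxic with isotype). We will select the lowest dose approaching 1 that leaves normoxic closure intact, then check the explanation by adding graded recombinant chemokines to normoxic medium.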